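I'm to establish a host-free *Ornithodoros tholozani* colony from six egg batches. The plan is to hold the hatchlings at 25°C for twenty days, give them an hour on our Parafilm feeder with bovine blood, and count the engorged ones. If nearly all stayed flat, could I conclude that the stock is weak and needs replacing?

I'd be grading the tiniest stage on equipment that suits bigger ones. When an animal can't physically use a feeder, healthy and sickly individuals both go hungry, so the test can't separate them.

That applies to these larvae, which feed poorly through membranes, probably because they're too small to attach. Sound stock would look feeble. I might throw out six good batches, then stall at the same meal with their replacements.

What is known to work for this species is overnight immersion, which larvae survive and engorge in. Day twenty falls within the working range of 14–32 days after hatching. I'll try a few tubes, each with five larvae directly in 100 µL of heparinized bovine blood at 35°C. Next morning I'll wash them three times in phosphate-buffered saline, dry them on tissue, and give each engorged larva its own ventilated tube.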